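A marker is known to be specific only among the things it was tested against.

The reporter Pitx3-eGFP is used to sort dopamine neurons from mouse midbrain, but it also lights up neurons with little dopamine machinery. RNA pooled from the sorted cells therefore credits dopamine neurons with their neighbours' transcripts.

Likewise, the nerve marker PGP9.5 is made by heart muscle, which supplies most of it in a mouse ventricle. A blot meant to measure nerves mainly measures muscle. In both cases, unintended cells are counted under the target's name.

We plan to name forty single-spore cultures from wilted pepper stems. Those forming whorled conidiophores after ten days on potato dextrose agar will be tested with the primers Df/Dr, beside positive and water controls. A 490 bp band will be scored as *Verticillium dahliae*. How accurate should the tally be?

Here too, one signal confers a name, so anything else producing it joins the count. The band corresponds to the reporter, and similar fungi in pepper to the unintended cells. Expect the tally to err upward, although the evidence is too thin to say how far.

Df/Dr can give the same band from *Gibellulopsis nigrescens*, a lookalike found in pepper, and from *V. isaacii* and *V. longisporum* A1/D1. The reason is unknown. Treat positives as presumptive, sequence their ITS with ITS1/ITS4, and build a tree with authenticated *Verticillium* and *Gibellulopsis* references. Accept those that group with *V. dahliae* and test negative for *V. longisporum* with A1f/A1r.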